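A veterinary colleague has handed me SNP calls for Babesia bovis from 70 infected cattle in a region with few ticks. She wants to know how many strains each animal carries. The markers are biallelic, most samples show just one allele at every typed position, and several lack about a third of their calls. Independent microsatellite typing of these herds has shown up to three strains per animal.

I will use THE REAL McCOIL's categorical method with maxCOI at 3, matching the microsatellites, and M0 at 2. Extra headroom is risky, because it can let entirely homozygous samples receive huge counts, particularly those with many missing or minor-allele calls. That warning comes from malaria simulations, so I will check it in cattle by rerunning with other caps and starting values. If a homozygous animal's count leaps, I will treat it as an artifact. I will raise the limit only if animals reaching it have heterozygosity supporting more strains.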